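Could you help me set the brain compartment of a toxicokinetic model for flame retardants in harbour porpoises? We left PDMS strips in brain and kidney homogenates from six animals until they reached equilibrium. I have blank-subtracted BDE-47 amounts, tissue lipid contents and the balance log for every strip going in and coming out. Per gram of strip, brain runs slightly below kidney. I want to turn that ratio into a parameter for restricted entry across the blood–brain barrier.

Each extract contains BDE-47 from the polymer plus BDE-47 from lipid that the strip absorbed. Organs can differ twofold or more in that absorption, regardless of fat content. On limited evidence, brain gives about half the gain of the leaner kidney, enough to mimic a brain deficit near 7%.

Before fitting, take each strip's own fractional weight gain, f, from your log. Divide its amount per initial gram by (1 + Kf), using BDE-47's lipid/PDMS partition coefficient for K, or 23 as a fallback. Recalculate each porpoise's ratio, and model only the deficit that remains.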